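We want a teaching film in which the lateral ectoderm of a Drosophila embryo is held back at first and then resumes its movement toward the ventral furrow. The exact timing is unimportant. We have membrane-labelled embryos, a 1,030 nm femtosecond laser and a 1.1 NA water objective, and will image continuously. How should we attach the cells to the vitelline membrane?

An attachment made in still material will later come under load. Weak bonds can fail at that point, which misleads anyone whose conclusion requires them to hold. In this embryo, the natural aim, just inside the apical cytoplasm, gives an anchor that resists and then detaches. Holding tissue throughout invagination requires focusing at the interface between epithelium and membrane.

This film, however, calls for movement to resume, so the natural aim is right. Focus 2–5 μm below the tissue surface, using about 200 mW at the back aperture and 40 ms exposures. Build a row parallel to the anterior–posterior axis and start recording. Expect initial resistance, followed by detachment and a return toward normal movement.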